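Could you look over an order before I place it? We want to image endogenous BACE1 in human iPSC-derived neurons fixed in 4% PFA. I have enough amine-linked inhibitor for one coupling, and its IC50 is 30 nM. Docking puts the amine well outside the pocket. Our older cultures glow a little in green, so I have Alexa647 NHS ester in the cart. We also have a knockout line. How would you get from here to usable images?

Order Alexa488 instead. Your dye will be roughly the size of your inhibitor, and it can affect binding even when the attachment point faces solvent. Choosing the cyanine Alexa647 over a sulfonated rhodamine can cost around two orders of magnitude in potency. A quiet background is little help if the probe will not stay on the enzyme.

The evidence for this ranking is narrow, the mechanism is unproven, and some rhodamines, including silicon rhodamine, can also damage binding. I would therefore proceed as follows.

1. Make the Alexa488 conjugate and purify away free dye and uncoupled inhibitor.

2. Measure its IC50 beside the parent on the same plate. Add wells containing only probe, since its fluorescence can contaminate the activity readout.

3. Confirm binding another way. In fluorescence correlation spectroscopy, adding BACE1 should produce a slowly diffusing component. Rank compounds only within one method, because apparent affinities vary between methods.

4. Estimate occupancy as c/(c + Kd), where c is free probe concentration and IC50 is a rough stand-in for Kd. At 100 nM, a Kd of 5 nM would fill 95% of sites, while 500 nM would fill 17% before any washing.

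5. Stain your fixed neurons with 100 to 300 nM for 15 minutes at room temperature. Buffer at pH 7.4 is fine. Permeabilize to reach internal enzyme, because the probe does not cross membranes. Wash, image beside unstained neurons and titrate for contrast.

6. Stain unfixed neurons in parallel, using saponin for access. If only these work, suspect the PFA and apply the probe before fixing. Good unfixed staining alone does not validate your fixed protocol.

7. Require the signal to vanish in your knockout and after preincubation with about 2 µM unlabeled inhibitor. These controls also distinguish real labeling from the green glow of older cultures.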